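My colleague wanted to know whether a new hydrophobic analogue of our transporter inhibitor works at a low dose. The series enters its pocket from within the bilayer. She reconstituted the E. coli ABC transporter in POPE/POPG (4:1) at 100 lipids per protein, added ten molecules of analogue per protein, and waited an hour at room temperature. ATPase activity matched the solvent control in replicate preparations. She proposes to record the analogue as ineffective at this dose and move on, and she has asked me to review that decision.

Her decision is sound. A negative result like this can mislead when a compound must travel through the membrane and the protein sits in short, saturated lipids picked for stability or sharp spectra. A mixture such as DMPC/DMPA can support normal turnover while raising the dose needed for inhibition by tens of times, possibly because the compound enters that bilayer poorly. The remedy in that case is to titrate in native-like lipids as well.

Her liposomes, however, are made of POPE/POPG (4:1), which already approximates the E. coli inner membrane. It is the mixture we would have switched to, so there is no reason to repeat the reconstitution.

The rest of the assay is also in order. She allowed an hour for the compound to equilibrate, compared it with its solvent, and replicated the measurement. She should report no detectable ATPase inhibition at a tenfold excess, state the lipids and incubation conditions, and go on to the next analogue. Weaker activity at higher doses remains possible, but her question was about a low dose.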